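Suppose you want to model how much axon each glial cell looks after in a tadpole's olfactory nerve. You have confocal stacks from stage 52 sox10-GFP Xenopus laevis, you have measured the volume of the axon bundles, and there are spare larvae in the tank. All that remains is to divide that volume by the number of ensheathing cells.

Everything hangs on that denominator. Count green cells and your answer will be enormously inflated, because this reporter, even with anti-GFP, picks out just a few round cells, mostly near the surface. Nobody knows what they are.

The spindle-shaped cells wrapping the bundles appear with vimentin, around 300 per nerve. So fix for an hour, cut 300 µm horizontal slices, and stain at 1:250 for two nights at 4°C. Count their counterstained nuclei at every depth, then divide. Laboratories don't all agree here, so check both labels yourself.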